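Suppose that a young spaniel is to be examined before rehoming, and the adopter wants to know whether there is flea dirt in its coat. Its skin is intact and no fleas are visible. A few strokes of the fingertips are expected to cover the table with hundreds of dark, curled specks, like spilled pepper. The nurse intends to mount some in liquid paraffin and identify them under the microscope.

Use the microscope as planned, and report flea dirt if it shows the characteristic dark red, comma-shaped or round particles. In fingertip brushings from dogs without visible fleas or extensive skin lesions, wet blotting paper does read positive more often than microscopy, but mainly when contamination is light. This spaniel's sample contains hundreds of specks, and either test suffices for heavy contamination. Once the slide shows characteristic dirt, paper adds nothing. Scan the mount at ×40, identify the particles and give the adopter that result.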